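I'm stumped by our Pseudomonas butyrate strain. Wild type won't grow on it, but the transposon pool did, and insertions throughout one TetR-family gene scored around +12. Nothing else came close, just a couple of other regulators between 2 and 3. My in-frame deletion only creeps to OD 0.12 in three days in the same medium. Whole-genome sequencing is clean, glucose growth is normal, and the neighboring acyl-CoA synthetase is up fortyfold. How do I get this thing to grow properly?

My best bet is that a second repressor still blocks another step, perhaps beta-oxidation. When most of the pool can't grow, even a feeble grower can score +12.

Revisit those weaker regulators, favoring any with t above 4, nearby catabolic genes, and strong scores on valerate or hexanoate but not glucose. Delete the best in both your strain and wild type now, since it may do nothing alone. The screen can't show whether they combine, so compare both singles, the double and wild type on butyrate and related acids.

As a fallback, passage several deletion cultures on butyrate, streak out pool winners, and sequence good growers.

- The pool winners may have acquired second mutations. Wildly uneven barcode gains would support this. Rebuild recurring changes in your deletion.
- The transposon may also drive or disrupt downstream genes. Check for orientation bias, and recreate one insertion in wild type.
- The pool may have supplied cross-feeding or lowered butyrate toxicity. If purified winners also stall, try filtered spent medium, or 5 to 10 mM butyrate at pH 7.2 with a little glucose to get started.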